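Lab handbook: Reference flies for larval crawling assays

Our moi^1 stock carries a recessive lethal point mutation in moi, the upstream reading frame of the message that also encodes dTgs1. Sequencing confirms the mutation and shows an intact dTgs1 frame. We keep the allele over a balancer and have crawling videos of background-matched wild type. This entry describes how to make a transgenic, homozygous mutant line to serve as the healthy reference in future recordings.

1. Rescue with both coding sequences intact and naturally arranged, using the proven tubulin promoter. The allele roughly halves dTgs1, so moi alone gives living but impaired animals.
2. Run replicate dTgs1 westerns on wild-type, mutant and rescued larvae before the mutants die. Divide each signal by its loading control, then by the wild-type ratio, aiming for about 1 after rescue. An intact frame does not guarantee expression.
3. Compare crawling with wild type, and score wing expansion before discarding any adults. An impaired reference can hide defects in experimental animals.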